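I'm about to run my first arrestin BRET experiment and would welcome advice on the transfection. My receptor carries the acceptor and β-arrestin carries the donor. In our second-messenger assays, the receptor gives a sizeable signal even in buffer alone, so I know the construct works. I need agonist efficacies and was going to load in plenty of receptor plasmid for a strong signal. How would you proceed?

Your buffer signal suggests constitutive activity, so plentiful receptor could tie up arrestin before dosing and make good agonists look ineffective. Start with a pilot. Use one low, reliably luminescent arrestin amount, and spread receptor DNA over three log units, including ratios well under 1:1. Keep total DNA equal with empty vector. Test vehicle, saturating agonist and inverse agonist throughout. If a high baseline responds only to inverse agonist, go lower. Measure efficacies where agonist minus vehicle BRET is consistently greatest, and save the heavy transfections for inverse agonist curves.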